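An assay developer would naturally assume that more signal for the blood protein ANGPTL3 means more active enzyme inhibitor. Yet ordinary antibody assays count both the active three-chain form and single chains, which appear to be inactive and more plentiful. The active pool is overstated.

Pollution chemists likewise overstate what a silicone sampling sheet has absorbed from tissue, because fat enters it carrying additional pollutant. Organs contribute unequal amounts of fat, so one shared correction distorts comparisons. Each measurement includes more than its label admits.

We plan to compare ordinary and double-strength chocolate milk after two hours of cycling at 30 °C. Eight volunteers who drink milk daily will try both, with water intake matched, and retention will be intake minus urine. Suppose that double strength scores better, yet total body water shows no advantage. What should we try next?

The score pools all water not passed as urine, and so must exceed what the body keeps. Water kept matches the active protein, and stool water the single chains. Each drink, like each organ, may bring a different excess, so pursuing the better score with a still stronger recipe could merely increase bowel losses.

Even habitual milk drinkers can malabsorb a concentrated milk drink after hard exercise, losing enough in stool to offset the urine saved. Repeat the comparison, weighing stools for each drink and drying samples to find the water to subtract. Measure breath hydrogen at baseline and every 30 minutes for at least four hours. A rise above 10–20 ppm suggests malabsorption, but unlike a sheet's weight gain it supplies no correction, which must come from the stools themselves.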